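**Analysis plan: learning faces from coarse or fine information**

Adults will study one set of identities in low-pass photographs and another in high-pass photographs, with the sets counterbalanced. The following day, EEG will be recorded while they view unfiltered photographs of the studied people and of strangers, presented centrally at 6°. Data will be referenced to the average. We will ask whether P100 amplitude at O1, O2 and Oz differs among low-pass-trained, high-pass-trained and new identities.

We will use conventional occipital scoring. A change to PO7 and PO8 is warranted when small, central high-pass faces evoke the response, because average-referenced adult waveforms can then turn negative at O1, O2 and Oz without this showing in a pooled average. Reports on such stimuli vary among laboratories, including on relative latency and amplitude, and need checking in each dataset. In our design, filtering belongs only to the previous day's training. Every image shown during recording is unfiltered, so that concern does not apply.

As ordinary quality control, we will view the three condition averages through the N170 and confirm positive peaks with similar timing. We will then combine the conditions to select one search interval, initially 60 to 140 ms. Should peaks meet a boundary, the interval will be broadened for all conditions alike.

Each participant's positive peak amplitude will be taken from the mean waveform of O1, O2 and Oz and entered into a repeated-measures analysis of variance, with training history as the factor.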